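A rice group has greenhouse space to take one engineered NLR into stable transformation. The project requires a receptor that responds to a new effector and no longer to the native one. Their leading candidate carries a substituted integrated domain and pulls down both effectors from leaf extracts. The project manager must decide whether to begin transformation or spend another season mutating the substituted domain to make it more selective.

Pull-down bands show that proteins share a complex, without showing where they touch or whether signaling follows.

Question 1: Why might another season of mutagenesis be wasted?

The native effector may be attached, directly or through other proteins, to receptor regions that were never changed. Mutating the substituted domain would not remove that association, and the candidate may already respond selectively.

Question 2: What should the group do before committing?

They should delete the integrated domain and repeat the co-IP with the deleted, native and candidate receptors, using both effectors at balanced input levels. They should measure each effector's binding to the purified substitute. Above all, they should score cell death with the helper NLR, alongside controls missing the effector or the helper. Association outside the domain is documented for very few receptors, so it must be tested here.

Question 3: Which outcome justifies transformation?

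They can proceed if only the new effector activates the candidate. A native-effector band is no obstacle when it survives deletion and comes without domain binding or death. If the native effector still triggers death, redesign is warranted.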